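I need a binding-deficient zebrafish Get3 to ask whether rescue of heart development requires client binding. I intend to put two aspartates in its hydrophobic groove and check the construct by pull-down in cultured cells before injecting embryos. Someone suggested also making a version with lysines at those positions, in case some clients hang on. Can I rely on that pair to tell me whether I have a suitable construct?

Compare both mutants directly against a range of clients, including golgins, before injecting either. With aspartates alone, you could credit rescue to a binding-independent function while some clients remain bound. Overexpressed human TRC40 with groove aspartates releases much of its Stx5 but keeps golgin-84 and binds more CASP and giantin. Lysines substantially reduce golgin-84 binding, but CASP stays enriched. So the pair can expose hidden groove sensitivity without guaranteeing you a null, and the fish protein's preferences may differ.

Run parallel pull-downs of empty vector, parent and both mutants, all baits in the same trap background corresponding to human D74E. Use cytosol without detergent or crosslinker, normalize to bait, and check that Stx5 falls with the aspartates. Follow up every survivor, whatever its sequence. Loss with either mutant means groove-sensitive binding, while above-background retention with both raises the possibility of another site.

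Then inject both variants, without the trap mutation, beside wild-type Get3, and call each deficient only for the clients it actually loses.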